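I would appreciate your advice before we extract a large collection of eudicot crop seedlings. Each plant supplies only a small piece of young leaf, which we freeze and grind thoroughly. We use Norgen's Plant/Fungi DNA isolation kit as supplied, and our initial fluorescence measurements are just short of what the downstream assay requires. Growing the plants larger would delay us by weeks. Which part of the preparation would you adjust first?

Column yield reflects both how much DNA leaves the tissue and how much sticks to the silica. Your kit's 65°C CTAB lysis may undermine the latter by extracting interfering substances, so extra heating could backfire. Replace it with ten minutes at around 25°C, then proceed normally. Responsive crops typically yield about one and a half times as much, and squash about threefold. Few species have been checked, so confirm each of yours by fluorometry, using about ten powders divided equally between the temperatures. Retain heat for grasses and SDS kits.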